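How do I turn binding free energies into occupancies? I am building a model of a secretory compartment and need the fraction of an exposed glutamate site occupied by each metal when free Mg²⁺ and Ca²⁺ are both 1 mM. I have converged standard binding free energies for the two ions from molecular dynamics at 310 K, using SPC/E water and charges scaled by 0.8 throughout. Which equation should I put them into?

Scaling both systems by 0.8 can underbind Ca²⁺ to carboxylate, falsely favoring Mg²⁺ by around 3 kJ/mol. That would skew your occupancy ratio roughly threefold, so fix the inputs first.

Simulate each ion with acetate, starting at 0.80 for magnesium and 0.85 for calcium and scaling acetate likewise. Adjust until each standard binding free energy agrees with experiment, then rerun your site. These factors rest on limited acetate evidence, so treat the occupancies as approximate.

With K = exp(−ΔG°/RT) and molar concentrations, calcium occupancy is KCa[Ca]/(1 + KCa[Ca] + KMg[Mg]). For magnesium, the numerator becomes KMg[Mg].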